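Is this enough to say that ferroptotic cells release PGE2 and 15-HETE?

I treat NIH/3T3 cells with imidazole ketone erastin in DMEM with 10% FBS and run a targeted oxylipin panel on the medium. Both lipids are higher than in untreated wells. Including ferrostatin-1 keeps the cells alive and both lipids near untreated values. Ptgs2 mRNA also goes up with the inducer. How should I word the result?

For now, write: "Both lipids rose with induction and stayed near untreated levels with ferrostatin-1, although suppression of basal production was not excluded."

The caveat matters because healthy fibroblasts can release less prostaglandin under ferrostatin-1, possibly because routine synthesis needs lipid peroxides. Your rescued cells could still be well above their proper baseline, which you have not measured. Here is how to support a stronger claim.

1. Plate a new experiment with vehicle, inducer, ferrostatin-1 only, the combination, and complete medium without cells. Use one serum batch and one incubation time, and score cell number and death.

2. See whether ferrostatin-1 only falls below vehicle. If the difference is negligible, you can read the rescue in the usual way. Values under the quantification limit will not give you a usable ratio.

3. For each lipid, calculate A = inducer/vehicle and B = combination/ferrostatin-1 only. Using independent replicates, fit log concentration against inducer, inhibitor and their interaction in a two-way ANOVA. Your claim rests on B being about one and clearly less than A. If B resembles A, general suppression could explain the rescue and the question stays open. Show concentrations and confidence intervals.

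4. Require the induced value to exceed the no-cell value as well as vehicle. FBS brings its own oxylipins, and live cells use them up, so your extra 15-HETE could be leftovers.

5. Try another inducer, and a genetic rescue such as FSP1 overexpression, measured with and without induction. Keep assaying the lipids, as Ptgs2 mRNA does not demonstrate release.

Avoid saying that death is necessary, since either rescue also prevents peroxidation. If you want to say "specific to ferroptosis," add apoptosis and necroptosis triggered without TNF, which can otherwise confound the PGE2 comparison.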